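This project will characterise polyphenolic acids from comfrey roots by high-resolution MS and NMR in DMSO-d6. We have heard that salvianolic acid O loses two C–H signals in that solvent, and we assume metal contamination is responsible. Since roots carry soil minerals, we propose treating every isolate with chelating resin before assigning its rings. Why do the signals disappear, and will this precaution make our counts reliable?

Stripping out metals is the natural first move, but it stakes the assignments on a conjecture. What happens is clear: an aromatic and an oxymethine proton of acid O are absent in DMSO-d6 and show up as broad singlets after D2O is added. Severe broadening is the most plausible reading. Trace metal salts could produce it, but so could interconversion among conformers or hydrogen-bonded forms, and recovery with D2O does not distinguish these. Resin treatment therefore cannot certify a count, nor should we presume that comfrey acids will be affected.

For each isolate, we will deduct OH and COOH hydrogens from the MS formula and check the C–H integrals against the remainder. Any sample that falls short will receive a few microlitres of D2O in its existing tube and be rerun under the same settings. Broad new peaks will count, since overlooking one aromatic proton can add a false substituent to a ring.

We will omit routine resin treatment and assign each isolate's rings once its hydrogen count balances.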